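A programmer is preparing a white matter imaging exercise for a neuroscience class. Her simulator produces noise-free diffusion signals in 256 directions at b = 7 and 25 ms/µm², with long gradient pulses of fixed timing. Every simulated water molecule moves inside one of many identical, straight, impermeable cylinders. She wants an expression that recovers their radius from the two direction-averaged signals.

Averaging free axial diffusion over directions gives a factor of 1/√b. Transverse restriction contributes exp(−κr⁴), where κ = 7γ²G²δ/(48D₀), for gradient G, duration δ and diffusivity D₀. Thus y = √b × mean signal = C·exp(−κr⁴). Dividing shells eliminates C:

r⁴ = ln(y₁/y₂)/(κ₂ − κ₁).

In tissue, glial processes can inflate this radius and, usually less, its spherical-variance counterpart, so comparing them tests the model. Here all the water occupies identical cylinders, making the model true by construction. She can use the mean alone and read r as their radius.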